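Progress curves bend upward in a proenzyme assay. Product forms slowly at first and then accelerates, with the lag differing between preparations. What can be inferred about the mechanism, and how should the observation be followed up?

The likeliest explanation is autoactivation, in which active enzyme cleaves the remaining proenzyme and different traces of starting enzyme set different lags. The curve alone only shows that activity increases with time. A contaminating activator, a slow conformational change or dissociation of an inhibitor could also produce it.

First, prewarm everything and confirm that fully activated enzyme gives a straight line, which excludes lags from warming or a coupled detection system. Then incubate the proenzyme without substrate, taking timed aliquots for initial rates and reducing SDS-PAGE. Cleavage that tracks activity supports proteolytic activation. If there is no cleavage, preincubate with each cofactor, or predilute the enzyme, to see what removes the lag.

The quickest test of autoactivation is to seed reactions with 0.1%, 1% and 5% active enzyme, subtracting the seed's own activity. The lag should shorten progressively. Also vary proenzyme concentration over a tenfold range. Intermolecular activation reaches half completion sooner at higher concentrations, whereas intramolecular activation does not. If seeding does nothing, look for a contaminant using inhibitors that spare your enzyme, or add a purification step.

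Plot slope against time, keeping substrate consumption below 10%. An initially exponential rise suggests autocatalysis, while a linear rise suggests a constant activation rate. If all preparations fit one rate constant with different starting activities, trace active enzyme is enough to explain their differences.

Those traces can build up even at 4 °C. If older stocks have shorter lags, store new ones with a reversible inhibitor (10 mM benzamidine for urokinase) and remove it by size exclusion just before assaying. Check any activation-site mutant control for cleavage too, since urokinase appears able to slowly activate even its plasmin-resistant K158E variant.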